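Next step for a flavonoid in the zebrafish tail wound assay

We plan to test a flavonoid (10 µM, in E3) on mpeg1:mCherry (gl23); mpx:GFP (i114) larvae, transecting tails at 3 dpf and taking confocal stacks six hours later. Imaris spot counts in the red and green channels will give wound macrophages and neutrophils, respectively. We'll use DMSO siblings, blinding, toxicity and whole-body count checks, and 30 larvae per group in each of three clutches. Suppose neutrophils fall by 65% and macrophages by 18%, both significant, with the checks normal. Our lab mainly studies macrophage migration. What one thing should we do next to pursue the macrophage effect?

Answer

The thing to explain is why a small macrophage effect accompanies such a large neutrophil one. Sick larvae or a general loss of leukocytes could lower both counts, but your toxicity and whole-body checks argue against that. Chance and scoring bias are also poor explanations, given blinding, sibling controls and ninety larvae per group across three clutches.

The macrophages could be responding secondarily, since fewer neutrophils might mean weaker recruitment signals at the wound. That is possible, although macrophages can reach a cut tail without neutrophils. Testing it by depletion would be substantial work, and, like time-lapse tracking, it assumes that the missing red spots really were macrophages.

Your counting method hasn't established that. Spots detected independently in each channel allow one cell to enter both totals. A neutrophil with weak mpeg1 reporter expression, or enough GFP bleeding into the red channel, would be scored as a macrophage too. If such cells made up about 28% of the control red spots, losing 65% of them would give your entire 18% decrease. For example, forty red spots that included eleven neutrophils would fall to about thirty-three with no change in macrophages. Your overlap may be much smaller, but even half that amount would halve the apparent loss, and it would repeat in every clutch while passing all your checks.

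I would therefore reanalyse the stacks you already have, classifying each red spot by its green intensity and comparing treatments again with the neutrophils excluded. Set the gate blind and inspect the double positives in individual slices, because macrophages can be dimly green or contain engulfed neutrophil material, whereas a neutrophil should be bright green throughout.

Misclassification is only a risk at this point, but I am confident that this recount is the best next use of your time. If the decrease persists among true macrophages, you have a phenotype worth pursuing, and if it disappears, your evidence supports an effect on neutrophils alone.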